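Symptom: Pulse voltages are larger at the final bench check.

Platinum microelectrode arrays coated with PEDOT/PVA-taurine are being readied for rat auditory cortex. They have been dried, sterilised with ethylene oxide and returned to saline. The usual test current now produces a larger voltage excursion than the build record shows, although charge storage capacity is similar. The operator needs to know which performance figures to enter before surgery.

Likely cause: Drying and sterilisation tend to reduce this coating's charge injection limit. Normal storage capacity does not rule that out, and keeping the build figure risks overstating safe charge.

Action: Confirm that the arrays were aerated and are fully rehydrated, then establish a new baseline.

1. Match the original buffered saline, phase width and charge-balanced biphasic waveform.
2. Read the voltage at the end of the cathodic phase and deduct the immediate access voltage.
3. Turn up the current until the result is −0.6 V against Ag/AgCl.
4. Calculate the limit as current × phase width ÷ geometric area.
5. Enter each array's site average as its pre-implant value, and note its ratio to the build average.

Further checks: Look for lifted coating under a microscope, whatever the readings show. Verify polarisation again in tissue at the pulse width you will use.

Limits: Data are too scarce to define a normal percentage loss or its mechanism. To investigate, compare sterilised arrays with others that were only dried and rehydrated.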